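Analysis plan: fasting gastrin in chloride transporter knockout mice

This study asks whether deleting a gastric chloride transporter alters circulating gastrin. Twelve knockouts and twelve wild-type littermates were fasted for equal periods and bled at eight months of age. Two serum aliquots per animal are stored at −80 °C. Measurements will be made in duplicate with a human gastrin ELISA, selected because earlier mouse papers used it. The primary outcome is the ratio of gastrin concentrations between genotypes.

Interpretation will depend on biological controls, because limited evidence shows that a published human kit can miss established mouse hypergastrinaemia. Spike and dilution checks will be included but cannot prove recognition of mouse gastrin.

We will assay four mice known to have high gastrin and four matched normal mice, calculating exp(mean ln positive − mean ln normal) with a log-scale Welch interval. Genotypes will be compared only if these controls separate clearly, by roughly the expected amount. Otherwise, the run will be declared uninformative and the unthawed aliquots measured by a mouse-validated radioimmunoassay.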